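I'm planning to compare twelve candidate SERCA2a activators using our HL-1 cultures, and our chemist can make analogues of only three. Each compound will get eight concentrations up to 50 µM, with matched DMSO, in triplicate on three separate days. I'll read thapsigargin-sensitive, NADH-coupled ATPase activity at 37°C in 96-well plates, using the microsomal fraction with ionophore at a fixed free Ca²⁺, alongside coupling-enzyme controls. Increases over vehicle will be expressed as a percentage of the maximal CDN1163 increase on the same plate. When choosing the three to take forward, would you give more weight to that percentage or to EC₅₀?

The two numbers are unlikely to be equally reliable. An EC₅₀ needs a defined plateau, and early activators may not reach one by 50 µM, or may level off because they precipitate. A compound with a tiny effect can also have an impressive EC₅₀. Your percentage has its own weakness, since a modest CDN1163 response makes a noisy denominator, but that scales everything on a plate equally, and three days should show whether the order holds.

The more serious question is whether a large increase could be false. Greasy compounds can make vesicles leaky and speed the pump by relieving the Ca²⁺ gradient, but your ionophore has already removed that gradient. HL-1 microsomes bring other ATPases and NADH-oxidising activity, which the thapsigargin subtraction removes. The coupling enzymes are possible drug targets themselves, and your controls cover them. A compound's steady absorbance at 340 nm shifts the baseline rather than the slope, while DMSO's effects on the membrane are matched. I see no reason there to enlarge the experiment.

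Your fixed Ca²⁺ does determine what kind of activator wins, because a saturating concentration favours increased turnover and can miss improved Ca²⁺ affinity. Faster ATP hydrolysis also need not mean more Ca²⁺ transported. Both limit what you can claim about the winners, but neither is helped by ranking on EC₅₀.

I would run the assay as planned and give more weight to the percentage, choosing the three compounds with the largest concentration-dependent increases that recur on all three days. Use EC₅₀ to separate compounds whose increases fall within day-to-day scatter of each other, provided their curves plateau. Although it is not guaranteed, your chemist probably has a better chance of adding potency to a convincing activator than of coaxing a large effect from a potent but feeble one.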